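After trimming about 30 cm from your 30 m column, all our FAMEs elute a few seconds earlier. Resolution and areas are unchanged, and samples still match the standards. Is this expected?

Yes, that's expected. You removed about 1% of the column, so everything reaches the detector slightly sooner, and a few seconds is the right size of shift. Resolution scales with the square root of length, so the loss is only about 0.5%, too little to notice. With areas unchanged and samples matching the standards, you can carry on running.

Enter the new length, about 29.7 m if this was the first trim, in the GC's column settings, because the instrument uses it to calculate pressure and flow. Then run your FAME mix and update the retention times in the processing method. Check any timed events too, especially integration windows and, on an MS, the solvent delay and SIM segments, so that no peak gets clipped. If you need the old retention times, use retention time locking or lower the carrier flow slightly.

It helps to log each trim, since the shifts add up, and to track the resolution of your closest pair, often the 18:1 isomers. If you find yourself trimming frequently, a few metres of deactivated guard column will spare the analytical one.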